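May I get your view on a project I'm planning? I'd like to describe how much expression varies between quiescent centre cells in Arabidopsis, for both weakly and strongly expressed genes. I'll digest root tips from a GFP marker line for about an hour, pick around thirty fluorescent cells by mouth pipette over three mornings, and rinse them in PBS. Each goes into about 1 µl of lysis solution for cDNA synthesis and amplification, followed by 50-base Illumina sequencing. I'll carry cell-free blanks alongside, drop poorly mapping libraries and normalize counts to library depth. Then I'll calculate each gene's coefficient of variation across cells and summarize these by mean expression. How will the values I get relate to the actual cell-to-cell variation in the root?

Imagine that your blanks are clean, the libraries map well, and weakly expressed genes look far more variable than strong ones. You could get exactly that from thirty identical cells. Blanks reveal contamination and mapping reveals failed libraries, but neither sees molecules randomly lost during lysis and reverse transcription.

That loss is large enough to matter. At a rough capture efficiency of 10%, a transcript present at ten copies yields one molecule on average, giving a coefficient of variation near 100% with no biological difference. At a thousand copies, sampling contributes only about 10%. Uneven amplification adds more, and neither deeper sequencing nor depth normalization restores the lost molecules.

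Handling is also invisible to the blanks. An hour of digestion induces stress transcripts, PBS can osmotically shock protoplasts, and mornings may differ. These effects could matter for responsive genes, but are probably smaller than sampling noise across weak genes generally.

Your values will therefore generally overestimate variation in the root. For weak genes they will be largely technical, and much of the decline with increasing expression will come from the method. Strongly expressed genes will come closer to the truth, though still somewhat inflated.

Add a spike-in dilution series to each lysis drop, and process single-cell-sized aliquots of pooled RNA alongside. Fit technical variance against mean expression and report only the excess, using molecular barcodes if possible. Keep the rinse osmotically matched and check for day effects. For the weakest genes, report variation as unresolved, or measure it by single-molecule FISH in intact roots.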